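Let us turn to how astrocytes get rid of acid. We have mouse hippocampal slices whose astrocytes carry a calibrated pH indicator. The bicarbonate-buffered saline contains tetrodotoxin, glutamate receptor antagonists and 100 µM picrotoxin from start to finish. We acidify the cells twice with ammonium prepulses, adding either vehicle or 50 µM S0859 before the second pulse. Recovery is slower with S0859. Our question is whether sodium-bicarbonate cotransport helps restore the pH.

The usual approach is to assign whatever S0859 changes to the cotransporter, and its flaw is that the drug can also abolish GABA-A responses at this concentration. How strongly it does so in slices is unsettled. If our glial signal were driven by GABA or by circuit activity, we would have to check with an agonist such as isoguvacine.

But read the saline recipe again. Picrotoxin is present during both pulses. The receptors were already blocked when we took the baseline, so losing them cannot explain the slower second recovery. We also imposed the acid load ourselves. The standard analysis is appropriate.

Take the recovery slope at the same intracellular pH in each run, because acid extrusion depends strongly on pH. Multiply by total buffering capacity to obtain the flux, J = β × dpH/dt. Then calculate 1 − J_second/J_first, and compare drug slices with vehicle slices. Report the extra loss as S0859-sensitive recovery, which supports a contribution from sodium-bicarbonate cotransport. If you later want to name the isoform, you will need a deletion or knockdown.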